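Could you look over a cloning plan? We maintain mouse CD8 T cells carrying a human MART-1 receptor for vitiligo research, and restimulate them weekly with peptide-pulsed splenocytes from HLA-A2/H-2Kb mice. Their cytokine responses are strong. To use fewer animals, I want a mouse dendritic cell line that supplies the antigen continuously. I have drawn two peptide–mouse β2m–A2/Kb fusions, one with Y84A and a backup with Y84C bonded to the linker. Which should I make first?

Both candidates pair mouse β2m with a chimeric heavy chain altered at position 84, so your backup offers little insurance. Either can produce no stimulation whatsoever from T cells that respond well to pulsed peptide. Mouse β2m may destabilize the human domains, or the substitutions may disturb presentation.

1. Make a third design your first choice, using human β2m despite the murine host. Retain Y84 and add H74L in mature numbering.
2. Place the epitope directly after the human β2m leader. Connect it to mature human β2m through 15 glycine-serine residues without cysteine, then use 20 more to reach the membrane-anchored A2/Kb chain.
3. Prepare the same construct with an unrelated epitope, and stain both lines for human β2m.
4. Compare cytokine release on both with your pulsed splenocytes, including neat supernatant. Retire the splenocytes only once you see a specific response.

Your dendritic line goes beyond the limited evidence, which comes from tumor cells. We also cannot say which feature rescues recognition, so troubleshoot by changing β2m and the groove one at a time.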